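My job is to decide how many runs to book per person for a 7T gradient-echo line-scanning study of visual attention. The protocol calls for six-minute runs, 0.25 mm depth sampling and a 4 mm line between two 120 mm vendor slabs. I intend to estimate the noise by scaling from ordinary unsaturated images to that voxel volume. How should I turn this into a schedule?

That calculation treats a selected region as a box, with full signal inside and none outside. Thick bands actually have long shoulders, which extend both ways from the nominal edge. Our slabs will admit outside cortex while dimming the target, perhaps by over a third. I would overestimate the useful signal and book too few runs, and no repetition would undo the mixing.

Calibration must precede booking, then. Vendor slabs can leave a line far beyond their gap: 7–9 mm at +4 mm on some machines, with others needing overlap to get there. Using phase-encoded images, functional timing and an unsaturated reference, I'll step down from +5 mm, crossing into overlap only while enough centre signal is retained. If 4 mm is essential, these slabs cost too much signal, and we need thin, sharp inner bands plus thick outer ones. I'll calculate the runs from temporal SNR measured at the final setting.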